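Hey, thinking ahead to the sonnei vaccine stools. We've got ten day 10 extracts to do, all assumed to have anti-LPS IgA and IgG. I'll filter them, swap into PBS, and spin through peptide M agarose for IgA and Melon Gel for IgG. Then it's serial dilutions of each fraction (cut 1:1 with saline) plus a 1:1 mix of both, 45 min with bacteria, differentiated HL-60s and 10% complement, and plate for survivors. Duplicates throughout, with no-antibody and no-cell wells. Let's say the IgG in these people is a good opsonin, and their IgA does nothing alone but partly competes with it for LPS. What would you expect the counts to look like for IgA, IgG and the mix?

I'd expect the fewest colonies with IgG, counts near the no-antibody wells with IgA, and the mix in between. IgG counts should climb back toward background as you dilute, while IgA stays flat.

IgG coats the bacteria and promotes complement deposition and uptake by the HL-60s. Since you're cutting the single fractions 1:1 with saline, the mix has the same amount of IgG as the matching IgG well. Extra survivors there reflect IgA occupying some of the LPS, and partial competition should leave some killing. The gap should be clearest where IgG is no longer saturating but still kills well, and its size will vary with each person's IgA to IgG ratio.

I did wonder about carryover between fractions, but it would have to be substantial to change that order. Peptide M is selective for IgA, so trace IgG would at most cause a small dip at the top concentration that quickly dilutes out. IgA left in the Melon Gel flow-through would blunt IgG killing and narrow the gap, but the mix still adds more competitor to the same IgG. I'd run it as planned.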